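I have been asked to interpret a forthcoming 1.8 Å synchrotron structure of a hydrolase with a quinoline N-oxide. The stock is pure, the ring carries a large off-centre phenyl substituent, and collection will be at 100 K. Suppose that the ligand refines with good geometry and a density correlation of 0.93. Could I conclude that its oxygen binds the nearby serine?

A back-to-front ring is the obvious concern, but the phenyl should fix the orientation.

What remains is my assumption that a delicate group survives the procedure. Processing can create close relatives that still pass broad checks. One chemically tagged RNA changes during gel purification, probably by ring opening, while its tag goes on working.

Here the processing is irradiation, and the broad check is a correlation dominated by atoms that stay put. Good geometry mostly reflects my restraints. I could be describing a hydrogen bond to an empty spot.

So those numbers would not suffice. The evidence is scant, but this oxygen can end up on a ring carbon, probably because of the beam, whatever was in the vial. I will calculate a simulated-annealing omit map and find it. If it sits on nitrogen, I keep the N-oxide and assess the serine contact. If it sits on carbon, I deposit that isomer, report both compounds, and draw no conclusions about potency from the moved oxygen.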